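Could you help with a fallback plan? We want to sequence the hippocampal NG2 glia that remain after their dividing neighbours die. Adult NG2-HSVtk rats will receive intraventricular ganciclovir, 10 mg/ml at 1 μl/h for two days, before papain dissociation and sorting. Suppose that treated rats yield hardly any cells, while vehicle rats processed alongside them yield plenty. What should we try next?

Most people would blame the papain or the sorter, but good vehicle yields would argue against both. Look instead at your assumption that the dividing cells are a fixed group. When a population fills its gaps by division, and division is lethal for as long as treatment lasts, each death can draw another cell into danger.

Under 1% of NG2 glia divide at rest, but they replace lost neighbours, and your pump will still be running when they do. Poor yields would probably mean that your intended survivors had been recruited and killed. Pooling more rats would collect only a rare remnant.

This regimen can remove about 85% of hippocampal NG2 glia in one day and over 99% in two. Results from other labs are mixed, so first count cells positive for both NG2 and Olig2 in intact sections, keeping the hemispheres separate. NG2 alone also stains debris and pericytes. If the cells are gone, move collection to within the first day, and pilot lower doses with early sampling. Don't simply dilute the drug and wait, since even 0.5 mg/ml can leave almost none after a week. Choose your sorting time from those section counts.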